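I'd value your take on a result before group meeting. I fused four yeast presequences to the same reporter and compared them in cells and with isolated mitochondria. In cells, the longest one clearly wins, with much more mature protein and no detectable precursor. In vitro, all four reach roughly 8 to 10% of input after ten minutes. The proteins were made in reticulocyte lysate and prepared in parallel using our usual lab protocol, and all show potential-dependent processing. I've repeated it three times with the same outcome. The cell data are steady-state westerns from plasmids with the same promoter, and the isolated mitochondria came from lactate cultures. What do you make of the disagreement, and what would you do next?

The results needn't conflict, because neither assay yet measures import rate. I'd first check whether your usual protocol includes ammonium sulfate precipitation and urea. If so, you may have erased the difference. With DHFR fusions, this treatment can help a weak presequence by unfolding the reporter, yet lower import with strong ones such as Oxa1 or Su9, probably by stripping off targeting factors from the lysate. Long presequences can also reach matrix Hsp70 and help unfold a folded reporter, an advantage lost once it is denatured. Length alone doesn't establish strength, and your reporter may behave differently, so test it.

I'd work through it in this order:

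1. Split one translation each of the longest and shortest constructs, and compare untreated lysate with urea-denatured precursor. Add the lysate last, straight into the mitochondria, since prediluted precursor can aggregate. If the longest wins only when untreated, use untreated lysate for all four. If denaturation actually lowers its import, suspect lost targeting factors as well as unfolding.
2. In the same experiment, sample at 1, 2, 5, 10 and 20 minutes at 25 °C, since 8 to 10% could be a shared plateau of import-competent protein. Quantify protease-protected mature protein relative to each input, correcting for methionines lost on cleavage.
3. If the initial rates match, test expression and stability in cells. The same promoter doesn't guarantee equal translation with different N-termini. A two-minute pulse and chase separates synthesis, processing and turnover.
4. Match the carbon source if your cells were grown on glucose. Lactate mitochondria may accommodate weak presequences better, which you can test by partly lowering the potential with CCCP.

At group meeting, I'd say that all four support import and the longest gives the most mature protein in cells. If the other three accumulate precursor there, that favours a real import difference.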